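Can a reagent be inside your cells and still be unavailable? Cultured locust neurons take up several common calcium dyes, then expel them or shut them in internal compartments. The dye no longer follows cytosolic calcium, so healthy neurons seem unresponsive.

Guide RNAs for the RNA-cutting enzyme Cas13 can disappoint too. When made from the customary U6 promoter, they remain mostly nuclear, away from cytoplasmic targets, and good sequences look poor. The mechanisms differ, but both experiments mistake bad placement for weak activity.

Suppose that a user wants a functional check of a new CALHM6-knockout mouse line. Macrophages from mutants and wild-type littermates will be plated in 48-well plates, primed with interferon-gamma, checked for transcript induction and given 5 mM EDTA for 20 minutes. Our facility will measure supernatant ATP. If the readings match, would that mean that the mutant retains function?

Here too, supply is checked and placement is assumed. CALHM6 corresponds to the dye or guide, and the cell surface to the cytoplasm where those must work. Tagged CALHM6 lies mostly inside mammalian cells, moving to contact sites in activated macrophages. If even the wild-type channel is unavailable, both genotypes will read alike, and you might discard a sound knockout.

Brief calcium removal works for CALHM1, but yields no detectable release through CALHM6, probably because of this internal location. As there is no dye or promoter to swap, we advise changing how you treat the cells. Plate 150,000 resting macrophages per well in ordinary calcium-containing medium. Add 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156, the last to preserve ATP. Collect after three undisturbed hours at 37°C, and subtract each genotype's inhibitor-only reading before comparing them.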